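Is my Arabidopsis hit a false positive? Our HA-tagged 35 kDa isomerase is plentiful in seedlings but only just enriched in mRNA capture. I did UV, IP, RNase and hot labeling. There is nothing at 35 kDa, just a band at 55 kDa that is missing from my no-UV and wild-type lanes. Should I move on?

Your 55 kDa label needs both UV and the tag, so it could be a rare form of the isomerase itself, although a partner is possible. Probe that membrane for HA with a long exposure and see whether a band lines up. If so, divide each band's background-subtracted counts by its own unsaturated HA signal. Before claiming a subpopulation, rule out cleavage using lysate incubation and protease inhibitors, particularly for any faster bands. Seeing the HA band without UV doesn't prove it existed in seedlings. Your blank 35 kDa band may also hold RNA that labels badly.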